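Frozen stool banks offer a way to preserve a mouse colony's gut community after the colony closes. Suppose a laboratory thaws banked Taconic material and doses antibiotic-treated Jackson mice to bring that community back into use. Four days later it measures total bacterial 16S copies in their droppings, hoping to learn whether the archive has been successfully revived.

Declaring success from normal totals could mistake native regrowth for revival, since load rebounds even in undosed mice. Gavage on two consecutive days, wait at least a week, and confirm by sequencing that banked variants have displaced native ones. Faecal and caecal doses both need about that long. Housing each recipient with a live Taconic donor takes only about a day, but requires obtaining such animals. Even after antibiotics, a colony that donates successfully may resist the reverse gavage. Run a four-week pilot per direction, and do not count on co-housing to overcome resistance.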